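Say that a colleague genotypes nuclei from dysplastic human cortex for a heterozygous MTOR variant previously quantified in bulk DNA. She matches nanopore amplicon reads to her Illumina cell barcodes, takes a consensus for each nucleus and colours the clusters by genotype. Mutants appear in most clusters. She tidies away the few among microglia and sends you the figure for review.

Her procedure can call severalfold more mutants than bulk DNA supports. She should add a strict set, requiring each UMI in the Illumina MTOR reads, and compare both mutant fractions with 2 × VAF × mean(1 − 0.5^n). VAF is the bulk allele fraction, and n counts site-covering UMIs per genotyped nucleus. If either lies far above that, she should raise read and UMI thresholds.

Removing the microglia is premature, as labs differ on whether they are carriers. Ask her to redraw the figure from strict calls and check DNA before deleting any mutant microglia still present.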